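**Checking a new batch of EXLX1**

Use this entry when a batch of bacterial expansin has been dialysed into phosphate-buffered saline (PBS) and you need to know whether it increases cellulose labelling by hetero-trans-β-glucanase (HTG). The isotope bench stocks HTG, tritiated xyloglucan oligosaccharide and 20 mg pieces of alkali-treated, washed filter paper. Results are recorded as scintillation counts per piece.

1. Prepare succinate to give final pH values of 4.5, 5.5, 6 and 6.8, allowing for PBS. Never rely on HTG's optimum alone: good batches barely stimulate at 5.5. Expect most stimulation at 4.5 and some at 6–6.8. This pattern has limited support, so verify it.
2. Wet triplicate papers with 20 µl PBS, with or without 500 ng expansin. Include inactive-HTG blanks to measure background.
3. Add 10 µl containing HTG, 1 kBq oligosaccharide, 0.45 M sodium succinate and 0.1% bovine serum albumin. Without albumin, any protein might imitate expansin by keeping HTG mobile.
4. Seal for 24 hours at 22°C, within the linear range, then stop with 30% formic acid.
5. Remove ungrafted label with 6 M NaOH (12 hours at 20°C, then one hour at 100°C) and running water overnight. Use face protection and alkali-resistant vessels.
6. Count, subtract blanks and divide expansin by PBS values. Judge the batch where this ratio is reproducibly highest and counts clearly exceed background.
7. Confirm dose dependence and persistence with extra albumin, which indicate genuine stimulation.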